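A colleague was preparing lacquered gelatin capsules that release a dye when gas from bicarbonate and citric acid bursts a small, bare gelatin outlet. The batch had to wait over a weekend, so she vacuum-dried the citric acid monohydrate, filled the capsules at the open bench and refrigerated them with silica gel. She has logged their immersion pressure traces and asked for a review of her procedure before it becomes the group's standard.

Leave the monohydrate undried, and take the moisture out of the surrounding air instead. Little liquid gets through the lacquer, so the acid's own water helps drive gas production. Without it, pressure climbs slowly while the wet outlet apparently keeps weakening. Expect a later burst at less than half the pressure, even in fresh capsules. Filling in room air also leaves dried powder open to deterioration.

For the next batch, combine bicarbonate and undried acid at 1.2:1 by mass, about 420 mg per size 000 capsule. Mix, fill and close the seams with UV-curing glue at 15–19% relative humidity, then heat-seal the capsules in foil in the same atmosphere. Skip the refrigerator and silica gel, since both make shells brittle. This should hold burst pressure for about three days, although firing will slow.

If steady timing makes dried acid necessary, she will also need an enteric covering to protect the outlet while pressure builds. The evidence is limited to small bench tests, so she should compare at least five fresh and five stored capsules before standardizing anything.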